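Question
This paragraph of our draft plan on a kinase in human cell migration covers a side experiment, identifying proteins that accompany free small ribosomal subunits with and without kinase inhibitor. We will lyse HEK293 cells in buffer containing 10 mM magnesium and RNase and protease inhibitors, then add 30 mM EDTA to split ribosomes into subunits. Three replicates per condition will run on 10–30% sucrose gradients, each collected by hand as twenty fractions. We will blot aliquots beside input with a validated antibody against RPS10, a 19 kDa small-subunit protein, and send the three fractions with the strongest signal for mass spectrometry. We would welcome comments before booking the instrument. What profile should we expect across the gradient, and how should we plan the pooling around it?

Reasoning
If the small subunit stays whole, RPS10 should form one peak, above the large subunit and well below the soluble proteins. EDTA loosens the particles and slows them, so that peak would sit higher than a normal 40S peak, with fraction numbers depending on your spin.

Your pooling rule could mislead if the antibody saw another protein, but it is validated and you have input alongside. Hand collection could shift the peak, but blotting each gradient takes care of that. The harder question is whether RPS10 stays on the particle. Adding 30 mM EDTA to 10 mM magnesium removes essentially all free magnesium, which stabilises ribosomal RNA folding as well as subunit joining. From my background knowledge, RPS10 sits on the beak of the subunit and joins late in assembly, which makes it a plausible protein to lose. Once released, a 19 kDa protein would barely enter the gradient.

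I therefore think there is a real risk that much of the signal will appear in the top few fractions, with a weaker peak at the subunit. Your three strongest fractions could then be mostly cytosol. The blots would look convincing, the replicates would agree, and mass spectrometry would still return inhibitor-dependent differences.

Would a different marker be enough? It would find the particles, but a treatment that might strip a ribosomal protein could also strip the looser partners you want. EDTA also mixes subunits that were already free with those released from translating ribosomes. I am more confident of these problems than of RPS10 loss itself, and since cells already contain free subunits, your stated question does not require splitting anything.

I would leave out the EDTA and keep magnesium in both lysate and gradient, expecting a modest 40S peak followed by stronger RPS10 signal in 80S ribosomes and any unpelleted polysomes. Choose each pool by its RNA, taking the fractions rich in 18S and essentially free of 28S, whichever fractions blot most strongly. Book the instrument once a pilot gradient shows that this pool yields enough material.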